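Three to five days after genes are introduced into a Nicotiana leaf, fluorescent reporters are at their brightest. Yet the bioplastic PHB, made in the cytosol, can still be undetectable, probably because it builds up slowly. Harvest then, and working constructs look dead. Anything slow can fail an inspection timed for something fast.

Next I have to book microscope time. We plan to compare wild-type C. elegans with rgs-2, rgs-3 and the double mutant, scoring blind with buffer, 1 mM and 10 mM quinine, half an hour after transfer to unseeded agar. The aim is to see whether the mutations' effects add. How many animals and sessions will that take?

My half hour is the reporter's peak: it suits the single mutants, which have turned from poor avoiders into hypersensitive ones by then. The double is the polymer, needing 45–60 minutes off food to make that change. Even with perfectly matched waits, I'd call it insensitive and infer suppression, and more replicates would only firm up the mistake.

So the booking must cover 10, 30, 45 and 60 minutes, with separate worms at each, always including wild type because its avoidance wanes. Four genotypes, three solutions, four times and 40 animals make 1,920 tests. I'll spread them over three days, stagger the transfers, and judge additivity from whole curves.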